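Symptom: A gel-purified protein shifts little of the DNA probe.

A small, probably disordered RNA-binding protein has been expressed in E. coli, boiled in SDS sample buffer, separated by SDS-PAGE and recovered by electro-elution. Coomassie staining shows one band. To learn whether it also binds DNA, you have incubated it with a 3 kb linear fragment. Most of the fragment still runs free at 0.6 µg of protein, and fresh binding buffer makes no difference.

Possible cause: Despite the harsh purification, bacterial RNA may remain and obstruct DNA binding. Bacterial DNA may also remain and resemble shifted probe. A protein stain shows neither. The essential test is the comparison in step 4.

1. Identify what is present. Treat 500 ng portions with buffer, DNase I (2 units), or RNase A (0.5 units) plus T1 (20 units) for 30 minutes at 37°C. On stained 1% agarose, assign bands by the enzyme that eliminates them.

2. Divide the stock. Save some without RNase for RNA-binding controls. Digest one share before adding probe, using the smallest RNase dose that clears the RNA, and mock-incubate another. Leave out DNase, since carryover destroys probe.

3. Check the digest, because RNase can leave RNA behind or precipitate the protein. Centrifuge it and confirm that protein is in the supernatant. Confirm RNA loss both by gel and by an A260/280 around 0.5–0.7 after removing digestion products. If it fails, try anion exchange or on-column 4–8 M urea washes with refolding. These can remove most RNA, but their effect on DNA binding is not established.

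4. Titrate both shares side by side, using 0.1–0.8 µg protein and 10–15 ng DNA for 30 minutes at 37°C. Adjust until free probe is visible and the series spans the shift. Match aliquot ages, as the RNA can decay at 4°C.

5. Run probe alone and probe with every carried-over RNase concentration, because RNase A can bind DNA.

6. Run each share without probe. Contaminating DNA can migrate more slowly after RNase, so both lanes are needed.

Interpretation: Binding is real if increasing protein consumes free probe, the new band is absent without probe, and RNase alone shifts nothing. Improvement may be severalfold, slight or absent, and the evidence is qualitative and narrow. Digestion cannot rescue misfolded protein, and a shift proves neither sequence specificity nor binding in cells.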